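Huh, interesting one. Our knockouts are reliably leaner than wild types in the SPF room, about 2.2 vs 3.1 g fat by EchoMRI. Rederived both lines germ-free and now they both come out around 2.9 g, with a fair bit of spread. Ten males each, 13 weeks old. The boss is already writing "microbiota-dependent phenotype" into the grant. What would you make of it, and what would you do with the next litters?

I'd hold that claim until you have fat pad weights. EchoMRI can score a variable share of germ-free caecal contents as fat, and that caecum weighs about 3 g, as much as your whole fat reading. This could explain the spread and the knockouts' apparent 0.7 g gain, and hide a real gap. Correcting body weight or rescanning without the caecum won't fix it.

A gap in one room and none in the other also needs a direct test, so fit genotype, microbial status and their interaction. If your germ-free SD is around 0.6 g, that genotype difference is zero give or take nearly 0.6 g, which leaves room for much of the original effect. Rederivation also changes mothers, housing and often diet sterilisation, and separately bred SPF lines may simply have carried different microbiota.

For the next litters, I'd breed heterozygotes and split littermates of each genotype between staying germ-free and receiving one pooled SPF caecal inoculum at weaning. Keep the sterilised diet and housing identical. At 13 weeks, have one person remove and weigh the caecum, then a second, blinded to group, weigh the inguinal, visceral and interscapular brown fat as your primary outcome. Use several cages and litters per group, and size it for the interaction, probably 15 to 20 mice each. Meanwhile, put some SPF littermates on that diet, which is a cheap check.

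If germ-free knockouts still have smaller pads, the scans hid the phenotype. If the pads match and colonisation restores the gap, your boss has the claim. If it disappears in the SPF littermates, suspect diet or colony history. If it persists only in SPF mice, try colonising the dams, since the effect may arise before weaning.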